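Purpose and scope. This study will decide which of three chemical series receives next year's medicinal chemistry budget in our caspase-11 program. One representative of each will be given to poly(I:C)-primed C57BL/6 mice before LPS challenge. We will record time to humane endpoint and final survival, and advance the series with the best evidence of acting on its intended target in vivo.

Deaths in primed mice depend on TLR4 when LPS is below about 25 mg/kg. Rankings from such a challenge could therefore send the budget to a TLR4 blocker.

We will analyze only challenges at which our primed *Tlr4*−/− controls also succumb, beginning with 25 mg/kg in PBS and escalating if they recover. *Casp11*−/− controls must fare better than wild type. Because only around 25% of them are expected to live, power calculations will assume partial rescue. Series will be ranked by survival gain over vehicle at the qualifying dose.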